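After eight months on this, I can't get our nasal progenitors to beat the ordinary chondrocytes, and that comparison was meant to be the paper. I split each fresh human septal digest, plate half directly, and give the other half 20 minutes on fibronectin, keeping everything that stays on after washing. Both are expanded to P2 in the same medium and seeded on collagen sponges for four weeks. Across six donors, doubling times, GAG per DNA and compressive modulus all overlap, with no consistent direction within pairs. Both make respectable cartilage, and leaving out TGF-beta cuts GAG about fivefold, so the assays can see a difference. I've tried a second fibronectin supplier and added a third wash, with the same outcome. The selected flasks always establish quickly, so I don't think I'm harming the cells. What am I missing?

My best bet is that your two arms contain much the same cells. Fibronectin binding isn't specific to progenitors, and about half of a fresh septal digest can attach in 20 minutes, far more than articular protocols suggest. Keeping everything attached then gives you mostly ordinary chondrocytes, which fits the quick establishment and matching cartilage. The classic progenitor method follows adhesion with sparse culture and colony isolation.

- Check selection first, as capture and enrichment vary between labs. On the next digest, count the fraction attached and compare colony formation per attached cell with unselected and non-adherent cells. Retention near half, or similar colony efficiency, suggests weak enrichment. Plate sparsely on BSA-blocked fibronectin, aiming for 10 to 20 attached cells per cm², ring-clone colonies exceeding 32 cells at 10 to 14 days, and expand several per donor.
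- P2 may be too early. The proposed advantage of progenitors is retaining chondrogenic capacity after extensive expansion. If you have frozen cells, take both arms to about 10, 20 and 30 doublings and compare pellets with TGF-beta before committing to more sponges.
- There may be no advantage. Nasal chondrocytes already proliferate and redifferentiate very well, and your TGF-beta control shows only that you can detect a large difference.

I'd allow one round with three donors, comparing clones and unselected cells at matched doublings. If they still overlap, write up that fibronectin selection adds no detectable benefit, with confidence intervals on the paired differences. Your six donors already support that useful conclusion for bulk selection at P2, though I'd call those cells fibronectin-adherent rather than progenitors.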